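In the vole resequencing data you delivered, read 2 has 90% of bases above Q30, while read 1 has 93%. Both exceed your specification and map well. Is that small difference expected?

Yes, that's expected, and your data are fine. Read 2 is almost always a little lower in quality on Illumina instruments because it is sequenced later, after the clusters have been through many chemistry cycles and been regenerated to read the opposite strand. A gap of three percentage points is routine.

You can process both reads together as usual. Adapter trimming with fastp on its default settings, with paired-end adapter detection turned on, is plenty. There's no need to crop read 2 or filter it more harshly, since variant callers already weight each base by its quality, and you would mostly just lose coverage.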